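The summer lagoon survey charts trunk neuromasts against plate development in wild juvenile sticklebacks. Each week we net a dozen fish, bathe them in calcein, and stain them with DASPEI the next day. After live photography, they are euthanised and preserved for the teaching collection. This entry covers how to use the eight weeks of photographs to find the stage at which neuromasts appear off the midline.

1. Keep all eight weeks of images. DASPEI reportedly becomes unreliable when one fish is stained repeatedly, but these animals were preserved after a single exposure.
2. Sort fish by plate count, because length at plate onset varies.
3. Tabulate plates against neuromast position in each segment as usual, reading the sequence across fish. No staining history needs correcting.
4. Revisit this only if fish are ever kept for restaining. Evidence is slight and labs differ, so check them against stage-matched siblings on their first exposure at every session.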